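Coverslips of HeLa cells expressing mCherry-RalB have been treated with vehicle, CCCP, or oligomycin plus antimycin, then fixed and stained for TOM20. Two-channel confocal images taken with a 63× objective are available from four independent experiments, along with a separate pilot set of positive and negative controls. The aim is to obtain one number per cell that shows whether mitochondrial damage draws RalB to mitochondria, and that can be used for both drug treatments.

Begin with where the fluorescence comes from. RalB is anchored to membranes, so it can reach a mitochondrion while remaining on a separate vesicle. Ral tends to form adjacent puncta after CCCP and rings after oligomycin plus antimycin.

An adjacent punctum adds almost nothing to the intensity I inside the mitochondrial mask, so overlap and enrichment miss it. It does raise the intensity B in a surrounding band, so I/B can fall as protein arrives. Geometry must therefore be checked first, using intensity profiles under each treatment. Coincident peaks justify overlap. Offset peaks require a score that credits neighbors, applied to every condition.

To build one, replace the shared pixel with a shared window. Median-filter and top-hat-filter both channels, threshold them, and slide a square across the masks. Let m count mitochondrial pixels, p count RalB pixels, and u count pixels in either.

A stray pixel beside a large mitochondrion should earn little, which suggests the balance term min(m/p, p/m). Separation should reduce credit without erasing it, which suggests (m + p)/(2u), equal to 1 for identical masks and 0.5 for disjoint ones. Multiplying gives:

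S = min(m/p, p/m) × (m + p)/(2u)

Equal neighboring areas now score 0.5 despite having no overlap. Set S to zero when either channel is absent, average the nonzero values per cell, and compare experiment means.

Tiny windows lose neighbors, while huge ones mainly compare total areas. Test powers of two from 4 pixels to the cell width on the pilot set, then lock the best-separating size before examining the main data.

Because S depends on areas and omits single-channel windows, vary thresholds and track the omissions. Because depolarized mitochondria crowd around the nucleus, compare puncta-to-mitochondrion distances against random placements within that region. Those distances may serve just as well, since the index has had little validation.

A higher score shows nearby accumulation, without proving contact or insertion. A negative conclusion requires unchanged proximity and evidence that the drugs worked.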